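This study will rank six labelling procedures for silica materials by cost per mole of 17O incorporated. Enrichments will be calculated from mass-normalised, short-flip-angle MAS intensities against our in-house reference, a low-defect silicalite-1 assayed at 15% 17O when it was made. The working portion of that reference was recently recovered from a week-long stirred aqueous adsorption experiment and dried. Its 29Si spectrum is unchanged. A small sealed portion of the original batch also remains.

The working reference will be recalibrated before any costs are calculated. Hydrophobic silicalite-1 exchanges framework oxygen with liquid water even without detectable silanols, and 29Si spectra cannot reveal the lost label. Losing roughly a third is plausible, which would inflate every enrichment by about half and make every procedure look too cheap. Because that estimate is inferred from uptake, we will measure both dry portions under identical conditions. The working reference will be assigned 15% multiplied by its intensity per milligram relative to the sealed portion. We will propagate the measurement uncertainty and store both portions dry.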